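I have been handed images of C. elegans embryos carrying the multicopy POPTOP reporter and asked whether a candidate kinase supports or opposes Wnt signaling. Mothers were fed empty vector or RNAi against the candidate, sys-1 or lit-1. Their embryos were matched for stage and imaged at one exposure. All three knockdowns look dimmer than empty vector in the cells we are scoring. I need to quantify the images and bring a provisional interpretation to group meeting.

Can I take dimmer to mean less signaling? I couldn't in the L4 uterus or spermatheca. There, POPTOP can rise with nuclear POP-1, and losing the activator LIT-1 brightens it two- to threefold. Calling a gene an activator or inhibitor in that tissue takes POP-1 localization and an independent readout such as cell fate.

These are embryos, though, and reducing lit-1 dims the very cells I am scoring. Both known activators move the signal in the expected direction, so the reversal is absent and I can use the ordinary reading.

I'll outline the same region in each embryo, subtract background, and divide by the mean background-subtracted intensity of that day's empty vector controls. If the candidate falls below the range of control variation across independent feedings, I'll present it as a likely positive regulator.

Results with this reporter are mixed between labs, so I'll check the lit-1 and sys-1 ratios in each batch and plot them beside the candidate. This provisional call needs no additional assays.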